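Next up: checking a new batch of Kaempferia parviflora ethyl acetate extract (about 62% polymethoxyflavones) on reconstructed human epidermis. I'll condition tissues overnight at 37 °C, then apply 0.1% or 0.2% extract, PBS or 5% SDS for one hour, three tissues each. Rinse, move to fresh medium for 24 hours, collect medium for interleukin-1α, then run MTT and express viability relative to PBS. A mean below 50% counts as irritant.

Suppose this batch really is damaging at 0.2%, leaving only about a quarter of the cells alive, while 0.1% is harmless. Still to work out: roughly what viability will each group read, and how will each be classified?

The epidermis test was developed mainly on defined chemicals, and it assumes that the material rinses away, adds no colour at about 570 nm and cannot reduce MTT itself. Does my extract qualify?

Direct reduction is my first worry, because many plant flavonoids make formazan without living cells. To lift 25% viability above the cutoff, though, residue would have to supply a quarter of the PBS signal. That chemistry depends largely on free phenolic hydroxyls, which in polymethoxyflavones are mostly methylated. The other 38% could include reductants, but it amounts to under 0.08% of the applied liquid, before rinsing and a day in fresh medium. Even if some lipophilic material stays in the tissue, I would expect only a few percentage points at most.

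Colour is my other thought, since the rhizome is dark purple. However, its anthocyanins extract poorly into ethyl acetate, and the flavones absorb mainly in the ultraviolet, so that contribution should also be small.

I therefore expect the readings to follow real survival. PBS will be 100% by definition, and 0.1% extract will read roughly 100%, both non-irritant. The 0.2% extract will read roughly 25% and be classed as irritant, as will SDS, at roughly 10% or less.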